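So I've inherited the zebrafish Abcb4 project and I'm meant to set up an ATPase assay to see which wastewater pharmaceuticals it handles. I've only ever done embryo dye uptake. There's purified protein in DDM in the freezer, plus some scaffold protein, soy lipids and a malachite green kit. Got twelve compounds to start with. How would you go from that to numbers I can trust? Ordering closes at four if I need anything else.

I'd put the protein into nanodiscs, since DDM often masks drug stimulation, and get verapamil working before testing your twelve.

Before four, order whatever you lack: Bio-Beads SM-2, sodium cholate, high-purity ATP, sodium orthovanadate, verapamil, cyclosporin A and clear plates. Check that you have MgCl2, DMSO and access to a Superdex 200 or Superose 6 column. Every buffer must be phosphate-free.

- Make the discs. Dissolve dried lipid in cholate, then mix transporter, scaffold and lipid at roughly 1:10:500 molar for MSP1D1, or 1:10:1000 for MSP1E3D1, with about 20 mM cholate. After an hour on ice, rotate overnight at 4 °C with 0.6 g/mL washed beads. Gel filter and pool fractions containing both proteins. Make empty discs too.
- Find the linear range. Try 0.1 to 1 µg transporter in 50 µL of 50 mM HEPES pH 7.4, 150 mM NaCl, 5 mM MgCl2 and 2 mM ATP at 28 °C for 10 to 40 minutes. Consume under 10% of the ATP, and dilute samples to meet the kit's phosphate and ATP limits. Read at a fixed time, because the acidic reagent hydrolyses ATP.
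- Validate it. Titrate verapamil from 0.1 to 100 µM, expecting stimulation that cyclosporin A suppresses. Subtract matched wells containing 0.5 mM vanadate, from a pH 10 stock boiled until colourless.
- Test the compounds. Run eight concentrations from 0.03 to 100 µM in triplicate at a constant 1% DMSO, with phosphate standards, basal, verapamil and compound plus empty-disc controls. Report vanadate-sensitive nmol/min/mg and fold over basal from three runs, ideally spanning two reconstitutions.

Start with one protein aliquot, saving some to assay in DDM plus lipid. Activity there but none in discs points to the reconstitution, so try proteoliposomes. If both are dead, suspect the stock.

Stimulation suggests transport, but inhibition or no change doesn't exclude it. Discs can raise a transporter's basal rate enough that one substrate slows it while another still stimulates. That may not apply to Abcb4, but before calling a compound a pure inhibitor, retest it in proteoliposomes and measure its transport directly. Your embryo dye assay makes a good independent check for interaction, though both substrates and inhibitors can increase dye uptake.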